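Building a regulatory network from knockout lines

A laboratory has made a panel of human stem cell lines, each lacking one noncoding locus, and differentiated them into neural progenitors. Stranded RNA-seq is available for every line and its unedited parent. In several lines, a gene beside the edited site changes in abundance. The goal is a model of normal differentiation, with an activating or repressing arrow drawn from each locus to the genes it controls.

Each arrow claims something about normal cells, whereas a fold change may reflect a transcript that exists only after editing. Deletions can remove termination signals from both strands and leave unannotated promoters running. The lengthened RNAs can inflate a neighbor's counts on its own strand or possibly suppress it from the opposite one. Divergent neighbors are also exposed.

Screen every local arrow before fitting the model. Display uniquely mapped coverage through both flanking genes, with separate tracks for each strand in parent and mutant, at a scale that shows weak intergenic transcription. Identify parental transcripts that start outside the deletion and end inside it. Follow these beyond the junction in the mutant, asking whether they reach the neighbor before falling to background. Verify continuity with long reads or strand-specific RT-PCR.

Where an extension arrives, record an allele effect and withhold the arrow, along with downstream arrows that depend on it. Restoring a terminator would test the cause. The frequency of this artifact is not established, so each line needs its own inspection.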